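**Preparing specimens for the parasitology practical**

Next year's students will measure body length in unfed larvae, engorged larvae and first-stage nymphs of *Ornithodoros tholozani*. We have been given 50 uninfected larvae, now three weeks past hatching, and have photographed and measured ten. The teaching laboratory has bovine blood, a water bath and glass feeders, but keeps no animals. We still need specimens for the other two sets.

1. **Immerse the larvae directly in blood overnight at 35°C**, five per tube in 100 µL of heparinized bovine blood, 14–32 days after hatching. They seem too small to attach to a feeder's membrane, yet most survive immersion and can engorge there.
2. Rinse them three times in phosphate-buffered saline and dry them on tissue, so that blood does not cake on them.
3. Keep those intended as nymphs in individual ventilated tubes to moult, in darkness at 25°C and 80% relative humidity.

The ideal duration is unsettled, so try a few tubes first and record the hours.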